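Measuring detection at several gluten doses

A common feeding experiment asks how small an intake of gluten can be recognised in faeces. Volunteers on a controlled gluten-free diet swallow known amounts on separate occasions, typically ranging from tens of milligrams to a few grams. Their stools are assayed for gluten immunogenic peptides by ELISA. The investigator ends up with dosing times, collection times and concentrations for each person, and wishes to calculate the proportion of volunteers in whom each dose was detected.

It seems natural to regard a dose as cleared once stools test negative. Excretion is intermittent, however. After gram amounts, peptides can return following several negative days, a week or more after ingestion, at concentrations resembling those from a new small dose. Crediting them to the latest dose inflates its detection rate. The main protection is the schedule.

1. Begin with the smallest dose, and leave about four days after 50 mg. After gram doses or an ordinary diet, require both an interval longer than a week and negative stools. Two weeks is prudent but has not been validated.

2. Collect and homogenise every stool, and assay at least two aliquots. Test urine alongside to flag fresh exposure, remembering that it can miss small amounts.

3. Calculate the time from every earlier dose to each positive. Provisionally allow 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g.

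4. Assign a positive only if it lies in exactly one window. When a dose's only positives lie in overlapping windows, record "indeterminate, possible carryover", regardless of intervening negatives.

5. Give each detection rate twice, counting indeterminate cases as detected and then as undetected. If the windows overlap in everyone, state that the later dose cannot be isolated.

6. Include volunteers who receive only the earlier dose, with identical sampling times and the same negative-stool requirement. Their positive fraction estimates carryover, c. If q is the positive fraction after both doses, true detection is p = (q − c)/(1 − c), assuming independence. This corrects the group rate without identifying the source in any individual.

The windows rest on limited evidence from encapsulated gluten and may differ with food, children, coeliac disease or lateral flow tests. Step 6 provides a local check. Attribution is unnecessary when the only question is whether any recent exposure occurred.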